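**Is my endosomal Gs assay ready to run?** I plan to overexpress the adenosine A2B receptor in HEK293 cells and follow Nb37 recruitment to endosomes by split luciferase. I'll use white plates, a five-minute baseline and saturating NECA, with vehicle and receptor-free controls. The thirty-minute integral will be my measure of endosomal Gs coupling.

**Best answer**

Not yet. You have a single probe telling you what is active, and no independent identification. A probe earns the name "specific" against a limited set of alternatives, and in a new setting it can collect others and add them to your total. Microbiologists meet this when mice already carry Staphylococcus aureus of the same sequence type as the strain administered: routine typing scores the residents as successful colonisation.

Your resident is Gq/11, which A2B also activates. It happens to account for most of this receptor's Nb37 response at endosomes, so you would greatly overestimate Gs there. Neither control reveals it, because it too needs agonist and receptor.

Both Nb37 and KB1691 give Gq/11-dependent signals, so swapping sensors won't help. Split your suspension, adding 1 µM YM-254890 to block Gq/11 in one half and 0.1% DMSO to the other. Incubate for 30 minutes at 37°C and don't wash it out. Normalise each well to baseline, subtract the matching vehicle trace, and report the inhibitor-treated response as Gs.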